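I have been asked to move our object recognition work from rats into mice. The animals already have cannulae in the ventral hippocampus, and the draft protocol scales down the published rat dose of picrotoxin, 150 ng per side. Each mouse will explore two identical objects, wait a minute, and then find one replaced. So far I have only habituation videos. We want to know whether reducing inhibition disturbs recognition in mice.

I can't trust that starting dose. Although called subconvulsive, it can produce seizure-related signs in most rats and reduce sample exploration, even without stressors or at 100 ng. Either effect could masquerade as forgetting. I'll pilot doses, watch continuously for shakes, twitching and convulsions, and go lower until signs disappear and sampling matches saline.

I also need counterbalanced muscimol sessions. A one-minute delay needn't bypass the hippocampus, since dorsal inactivation can impair rats at that interval. Findings differ between laboratories and may not transfer, so I'll check both points in our mice.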